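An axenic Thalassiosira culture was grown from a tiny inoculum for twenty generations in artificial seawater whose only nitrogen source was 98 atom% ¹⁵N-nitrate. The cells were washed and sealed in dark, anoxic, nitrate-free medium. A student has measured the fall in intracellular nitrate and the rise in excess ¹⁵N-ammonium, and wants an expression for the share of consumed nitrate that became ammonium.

Nitrate analysis counts both isotopes, while labeled ammonium records only one. If cells consume an amount D from a store with ¹⁵N fraction f and convert a share Y, the labeled product is P = Y × f × D. Hence Y = P / (f × D).

When cells raised on ordinary nitrate are briefly reloaded, leftovers can hold f near one half, so it must be measured at time zero. These cells, however, spent twenty generations on tracer alone, which diluted away any old store. The usual expression holds: Y = P / (0.98 × D).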